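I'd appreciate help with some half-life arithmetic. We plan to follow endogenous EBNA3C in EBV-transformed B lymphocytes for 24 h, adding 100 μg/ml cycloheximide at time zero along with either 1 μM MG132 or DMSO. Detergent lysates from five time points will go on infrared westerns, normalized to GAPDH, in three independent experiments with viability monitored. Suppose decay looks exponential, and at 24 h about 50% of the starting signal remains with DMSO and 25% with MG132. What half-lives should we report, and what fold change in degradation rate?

I'll start from first-order decay, where the rate constant is minus the natural log of the fraction remaining, divided by time. With DMSO that is 0.693/24, or 0.029 per hour, and with MG132 it is 1.386/24, or 0.058 per hour. So the protein disappears faster with the proteasome inhibitor, which makes me want to check what the signal is measuring.

Could MG132 be changing transcription of EBNA3C, so that lower production looks like faster decay? Cycloheximide at 100 μg/ml acts within minutes and should leave only a few percent of normal translation. If synthesis originally balanced decay, a leak of roughly 2 to 5% would add only about 1 to 2.5% of the starting signal over 24 h. Even abolishing the transcript could not open a gap of 25 percentage points.

I also wonder about the denominator, since a day in both drugs stresses cells. GAPDH generally lasts for days, and any decay shared by the arms would lengthen both apparent half-lives without creating a difference. To explain the gap, GAPDH would have to be retained twice as well with MG132, which is unlikely without cell damage that your viability checks would reveal.

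Finally, MG132 could move EBNA3C into a detergent-insoluble pellet. That would need to hide a quarter of the starting pool, whereas blocking translation removes the newly made proteins that largely drive such aggregation. I think it less likely than real turnover through another route, such as autophagy, and blotting the 24 h pellet would check it.

I would report apparent half-lives under cycloheximide of about 24 h with DMSO and 12 h with MG132, corresponding to a twofold increase in degradation rate with MG132. Take the final values from fits to all five time points, noting that the DMSO estimate is less precise because the chase spans only one half-life.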